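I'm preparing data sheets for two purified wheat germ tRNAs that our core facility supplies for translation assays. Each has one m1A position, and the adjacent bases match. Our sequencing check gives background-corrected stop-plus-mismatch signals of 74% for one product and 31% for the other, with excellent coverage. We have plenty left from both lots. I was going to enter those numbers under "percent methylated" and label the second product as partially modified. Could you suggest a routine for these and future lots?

Measure both sequenced lots by nucleoside LC-MS before printing either percentage. Digest each tRNA separately, include an isotope-labelled internal standard, and calculate occupancy as (m1A/A) × adenosines per molecule. Allow an error of about 10%.

Your second product could be completely methylated. Sequencing misses every molecule in which reverse transcriptase crosses m1A and adds the correct base, and matching adjacent bases do not ensure that it misses the same share in both products. Neither high coverage nor a short synthetic standard resolves that uncertainty.

Until the results arrive, write "at least 74%" and "at least 31%", noting that this assumes equal recovery of truncated and read-through cDNAs. Drop the "partially modified" label and any suggestion of which is higher.

Afterwards, divide each signal by its measured occupancy to get a detection probability for that product. Dividing a future lot's signal by this value gives a semi-quantitative estimate. Recalibrate whenever the enzyme or reaction conditions change. Little is known about how widely detection varies, so your two values will be the test for these tRNAs.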